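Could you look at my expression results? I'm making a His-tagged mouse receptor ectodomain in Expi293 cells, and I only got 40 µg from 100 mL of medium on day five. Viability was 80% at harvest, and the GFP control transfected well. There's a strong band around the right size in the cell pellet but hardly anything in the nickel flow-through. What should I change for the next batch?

I'd change the construct before the purification. A strong pellet band with little in the flow-through or eluate suggests that the protein is made but poorly secreted, probably because it misfolds in the ER. Your viability and transfection look fine.

First confirm the pellet band by anti-His Western against untransfected cells. An Endo H shift supports ER retention, while no shift with either Endo H or PNGase F, despite glycosylation sites, suggests failed ER entry.

Then compare these in small cultures:

1. Revisit the boundaries using UniProt and AlphaFold. Remove leftover transmembrane residues, keep domains and disulfide pairs intact, and try two or three endpoints.
2. Replace the signal peptide with an Ig kappa or tPA leader, keeping the His tag at the C-terminus. Do this first if ER entry is failing.
3. Slow production to help folding. Use a quarter to half as much coding plasmid, keep total DNA at 1 µg/mL, and shift to 32 °C the next day.

Blot the medium on days three and five, then scale up the winner. Include a nonreducing lane to catch disulfide-linked aggregates. If nothing improves, try a cleavable Fc fusion, or coexpress the receptor's partner subunit if it has one.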